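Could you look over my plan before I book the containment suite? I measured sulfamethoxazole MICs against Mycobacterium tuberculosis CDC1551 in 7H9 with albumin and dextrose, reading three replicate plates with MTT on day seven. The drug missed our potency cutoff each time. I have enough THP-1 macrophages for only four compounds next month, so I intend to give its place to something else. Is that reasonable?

Retest it first. CDC1551 has a defective MetH methionine synthase, and vitamin B12 represses its backup, MetE. This traps folate and sharply increases sulfonamide susceptibility. Macrophages appear to supply B12, but your broth has none.

Run CDC1551 beside MetH-intact H37Rv without B12, with B12 (start at 1 µM and increase until the MIC settles), and with B12 plus 1 mM methionine. Accept MICs only where matching drug-free wells grow. A large drop confined to CDC1551 that survives methionine argues against simple starvation and justifies macrophage testing with both strains.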